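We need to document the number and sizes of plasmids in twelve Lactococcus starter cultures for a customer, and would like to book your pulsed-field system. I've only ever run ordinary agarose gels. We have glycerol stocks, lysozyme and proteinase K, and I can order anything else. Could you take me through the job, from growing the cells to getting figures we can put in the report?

Use S1-PFGE, which linearizes plasmids for sizing. Order S1 nuclease, low-melting and pulsed-field agarose, sarkosyl and a 15 to 300 kb ladder. Allow a week, and streak mixed starters to test several colonies.

Grow in lactose M17 at 30°C to OD600 0.6, wash, concentrate tenfold and mix equally with 2% low-melting agarose. Incubate plugs in 10 mg/ml lysozyme in TE (37°C, four hours), then 1 mg/ml proteinase K, 1% sarkosyl, 0.5 M EDTA (50°C, overnight). Wash six times in TE, 30 minutes each.

Equilibrate slices in S1 buffer and digest with 5 units (37°C, 20 minutes), keeping untreated controls. Run 1% agarose in 0.5× TBE at 14°C, 6 V/cm, 120°, switching 1 to 12 seconds for 16 hours, then stain.

Small plasmids are easily missed, so also run lysozyme-treated minipreps conventionally against a supercoiled ladder. Report approximate sizes from duplicate cultures, and minimum counts, since similar sizes comigrate. Even a band present with and without S1 can hide a second plasmid that leaves the well only once opened. Exact counts need a validated sequence assembly.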